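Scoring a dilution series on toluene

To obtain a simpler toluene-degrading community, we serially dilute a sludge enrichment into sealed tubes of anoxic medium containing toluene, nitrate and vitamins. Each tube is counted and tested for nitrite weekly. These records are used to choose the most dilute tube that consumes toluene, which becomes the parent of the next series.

1. Score growth and rising nitrite only as nitrate reduction. Nondegraders may grow first, so dividing nitrite by the theoretical 18 per toluene can select a tube that has consumed none. This caution comes from benzene cultures, where vitamins are the suspected donors, so test it here.

2. Require toluene loss by gas chromatography before choosing a parent. Test many replicates, because lags vary.

3. Run uninoculated, toluene-free and vitamin-free tubes to expose leakage and background donors.

4. Plot nitrite against measured nitrate loss, and toluene against nitrite. Degradation may begin only as nitrite falls below one-for-one, so a slowing tube may be the better candidate. Even background-corrected nitrite could then understate consumption.

5. Group tubes by toluene consumed, and track degraders as copy-number-corrected 16S fractions times total counts, because density alone proves little.

6. Confirm the donor by electron balance. Assuming denitrification, add twice the nitrite formed to five times the remaining nitrate loss. Subtract the toluene-free value and compare with 36 electrons per toluene, allowing for biomass.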